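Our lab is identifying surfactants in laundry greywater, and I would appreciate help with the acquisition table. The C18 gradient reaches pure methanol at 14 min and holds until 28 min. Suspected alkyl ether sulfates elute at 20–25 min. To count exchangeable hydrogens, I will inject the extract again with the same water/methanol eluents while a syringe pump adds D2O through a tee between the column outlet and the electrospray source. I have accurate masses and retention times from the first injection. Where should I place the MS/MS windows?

Centre the windows on the retention times you already measured, using your usual tolerance. Long-tailed surfactants in a methanol hold can elute many minutes early when the separation itself runs in D2O/MeOD. Your D2O enters after the column, so the separation is unchanged and there is no reason to extend the windows back towards the gradient's end.

Inject one standard with the tee running to check for a small plumbing delay. Include a compound with several known exchangeable hydrogens, because mixing with ordinary eluent can give incomplete exchange and a spread of labelled ions.

For n hydrogens on O, N or S, the fully exchanged [M−D]⁻ ion lies (n−1) × 1.00628 above the normal ion. A simple alkyl ether sulfate has n = 1 as the acid and should keep its m/z. List the expected precursors, including partly exchanged forms where relevant, and isolate about 1 m/z. Watch for carbon-13 peaks 0.0029 Da below a single deuterium shift. Then pair the peaks as usual by retention time, accurate mass and fragments.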